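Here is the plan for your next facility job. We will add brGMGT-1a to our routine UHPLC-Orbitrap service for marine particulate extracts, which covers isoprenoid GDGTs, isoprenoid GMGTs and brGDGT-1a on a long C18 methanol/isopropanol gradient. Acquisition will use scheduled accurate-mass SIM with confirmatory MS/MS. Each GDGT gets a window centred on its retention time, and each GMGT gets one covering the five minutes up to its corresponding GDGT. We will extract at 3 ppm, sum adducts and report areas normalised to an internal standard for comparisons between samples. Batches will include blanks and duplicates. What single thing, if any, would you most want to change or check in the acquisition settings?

The new analyte is an ether lipid much like those we already measure, so I expect it to ionise under the same conditions. Its response factor may differ, but that largely cancels when I compare normalised areas of one compound between samples. A 3 ppm extraction already works for brGDGT-1a, only two mass units away, and summing adducts cushions changes in their proportions. None of that needs altering.

The schedule would have me look for brGMGT-1a only in the five minutes before brGDGT-1a. But every GMGT in the existing service is isoprenoid, so that is the only class for which I have reason to trust this placement. It requires the bridge between the chains to shorten retention on C18 by a modest amount. That shift depends on how the bridge changes molecular shape and contact with the stationary phase. Branched tetraethers have shorter chains with far fewer methyl groups, and the bridge need not sit in an equivalent position. I cannot assume the same size of shift, or even the same direction, and a window ending at the GDGT leaves no room for later elution.

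Would I notice a miss? Blanks would be clean, duplicates would agree and the internal standard would look normal. A non-detection would be believable in marine particulates, and I could not recover signal that was never acquired. There is also brGDGT-1b, whose ring gives it the same formula as brGMGT-1a, with the protonated ion near m/z 1019.99. The planned MS/MS should distinguish them, because the bridge suppresses loss of a single alkyl chain, but it cannot help with a peak outside the window.

The risk I most want to remove is therefore a false absence caused by scheduling. Before the first batch, I would acquire the brGMGT-1a masses across the whole gradient on an extract known to contain it, identify the peak or isomer cluster by MS/MS, and centre its window on that measured retention time.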